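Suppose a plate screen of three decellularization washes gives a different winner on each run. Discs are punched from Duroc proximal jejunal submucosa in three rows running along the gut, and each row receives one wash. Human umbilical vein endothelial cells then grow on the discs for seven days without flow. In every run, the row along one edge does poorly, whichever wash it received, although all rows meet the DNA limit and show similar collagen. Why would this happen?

Rows punched along the gut can sample different tissue, because jejunal submucosa has a smooth region running beside a wrinkled one. Endothelial survival can be much higher on smooth tissue, by around 40 percentage points at a week on limited evidence. With one wash per row, the winner may simply be the wash that landed there. DNA, histology and collagen images can look equally good in both regions.

The reason for the survival gap is unknown. Flatness may help cells migrate and meet, or wrinkles may hold processing residues, so extra rinsing is not an established cure.

First, match the rows to photographs or the punched remnant. Where wash coincided with region, their effects cannot be separated, and more animals in that same layout will repeat the bias.

Set those rankings aside and rerun the screen. Remove the serosa, cut along the visible boundary and punch each region separately. Randomize discs to all three washes within each animal and region, then rank the washes within each region on day 7.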